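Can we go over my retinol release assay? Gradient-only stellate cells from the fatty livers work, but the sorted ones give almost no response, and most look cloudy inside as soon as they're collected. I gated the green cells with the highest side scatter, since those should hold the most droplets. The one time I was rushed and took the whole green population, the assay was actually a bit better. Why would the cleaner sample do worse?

Most likely your gate selects damaged cells. Green stellate cells with the highest side scatter mostly emerge cloudy, without distinct droplets, perhaps because sorting ruptures them. The whole green population included more intact, medium-scatter cells, which would explain its better response. High scatter can also enrich for autofluorescent macrophages.

Next time, plot log green against linear side scatter, ideally from the 561 nm laser, excluding dim and DRAQ7-positive cells. Collect medium and high scatter fractions with a 130 µm nozzle at about 10 psi, into medium with serum. Image each immediately beside unsorted cells, and cap scatter where cloudy cells take over. Even the medium band may be only half intact, so sort two to three times what you need, plus handling losses. Assay equal numbers of intact cells that day, under dim light.

If intact cells still don't respond, stain for F4/80. If every fraction suffers, use gradient-only cells, with magnetic macrophage depletion if needed.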